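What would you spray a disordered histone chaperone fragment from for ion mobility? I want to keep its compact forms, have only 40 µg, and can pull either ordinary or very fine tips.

I would spray it at about 5 µM from 20 mM ammonium acetate, near pH 7, using the very fine tips (roughly 0.5 to 1 µm), provided the sequence has both acidic and basic stretches. Their attraction can hold the chain compact, and salt, even ammonium acetate, screens it, giving more extended, highly charged ions. Map the charges first, though. Histone chaperone fragments are often acidic, and if yours is acidic throughout, start at 150 mM to screen the repulsion that expands it. Fine tips reduce sodium adducts without needing harsh activation, but leave out NaCl, since any compaction by adducts is unlikely to offset expansion in solution.

1. Exchange half the sample and keep the rest frozen. For a 15 kDa fragment, 20 µg gives about 270 µL at 5 µM before losses, and each tip needs only 2 to 3 µL. Use a small desalting spin column with a suitable cutoff and low-binding tubes, exchanging into 20 mM while concentrated and diluting afterwards into the strength you need.

2. Start at about 0.6 to 0.8 kV with little or no backing pressure, and stay just above the voltage that gives a stable spray. Avoid acid, organic solvent and supercharging agents.

3. Keep the source near 30 °C and lower the cone, trap and mobility injection voltages until transmission starts to suffer. Tune on native ubiquitin or cytochrome c to save sample.

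4. Watch the lowest charge states, where compact forms mostly appear. If lowering the voltages increases their early arrival peak, you were unfolding them.

Switch to ordinary tips of 2 to 3 µm if the fine ones clog or give little signal, which can happen when basic stretches stick to the glass. In that case, try 50 to 100 mM ammonium acetate if the spray is unsteady, though this may cost compact forms, and desalt again if adducts dominate. If high charge states still dominate, try adding about 10 mM triethylammonium acetate to one aliquot. Negative mode is also worth trying for a very acidic fragment.

Spin the sample for five minutes before loading to prevent clogs. Sequence is only a guide to the salt response, so compare 20 and 150 mM using the same tip size, judging the compact fraction across all charge states weighted by intensity. Disordered chains can collapse during electrospray, and a salt-dependent shift helps connect the compact forms to solution behaviour.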